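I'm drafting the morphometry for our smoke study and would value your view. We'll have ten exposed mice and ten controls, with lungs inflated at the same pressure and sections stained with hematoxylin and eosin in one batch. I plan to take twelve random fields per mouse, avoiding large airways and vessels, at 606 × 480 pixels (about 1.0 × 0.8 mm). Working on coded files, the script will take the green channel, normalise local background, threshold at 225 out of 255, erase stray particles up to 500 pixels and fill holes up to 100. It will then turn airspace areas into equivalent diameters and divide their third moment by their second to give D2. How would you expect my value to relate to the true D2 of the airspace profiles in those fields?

Inflation, fixation and embedding alter airspace dimensions, but those changes are already present in the profiles being measured. Eosin absorbs green strongly, clear mountant adds little, and background normalisation evens out illumination.

Thresholding could break faint septa and merge neighbours, which matters because D2 favours large profiles. However, pixels are about 1.65 µm across, so septa span roughly one to several pixels, and a threshold of 225 needs only about 12% darkening from white. Even partly covered pixels should usually register as wall, making widespread merging unlikely.

Hematoxylin also stains smoke-recruited macrophages, but erasing particles up to 500 pixels, about 42 µm in equivalent diameter, removes free ones appropriately. It removes some real septal islands too, yet an isolated island separates no airspaces, so erasing it only adds a little area.

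Filling holes removes profiles up to about 19 µm across. Since D2 is effectively an area-weighted mean diameter, these would need to hold roughly a tenth of the airspace area to shift it by nearly 10%, and they probably hold a few percent at most.

The script's D2 should therefore closely track the true value for those fields, roughly within several percent, with little distortion of the smoke versus control comparison.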